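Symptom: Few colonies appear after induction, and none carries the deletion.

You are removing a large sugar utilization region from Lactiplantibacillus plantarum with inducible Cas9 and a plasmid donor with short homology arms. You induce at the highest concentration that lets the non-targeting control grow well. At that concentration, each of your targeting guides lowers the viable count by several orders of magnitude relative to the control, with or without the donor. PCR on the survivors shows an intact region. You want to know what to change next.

The likely cause is failed repair. An empty screen can also arise when the inducer has been kept low to protect growth, leaving weak guides with too little Cas9. In that case many cells survive uncut, and a one-generation pulse at a much higher dose is worth trying. Here, however, the targeting guides already kill nearly every cell while the control grows. Cutting is ample, and the donor is failing to rescue the cut cells. Keep your present induction and work through the usual repair checks.

1. Sequence the donor. Confirm that both arms match your own strain, lie in the correct orientation and flank the intended deletion.

2. Make sure no guide target remains in the donor or the expected edited chromosome. Otherwise Cas9 will destroy the template or cut the repaired product.

3. Verify that the cells carry the donor at the time of induction, and that your plates do not select for a marker that correct repair removes.

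4. Lengthen the arms. About 1 kb on each side is a common starting point. If that is insufficient, consider integrating the donor first or supplying a recombinase system suited to the host.

5. Repeat the same induction with the revised donor, a no-donor control and the non-targeting control. Count survivors in each. More survivors with the donor than without it suggests that repair has begun to work.

6. Test colonies by PCR with primers outside both arms, then sequence the junction. Survival alone proves little, because cells with a damaged guide or Cas9 gene also form colonies.

7. Plate enough culture to support the screen. Finding a deletion present at frequency p with 95% probability takes about 3/p colonies, so collect about 60 if you need to detect 5%.

Keep the current guides throughout, since their killing indicates that they are active.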